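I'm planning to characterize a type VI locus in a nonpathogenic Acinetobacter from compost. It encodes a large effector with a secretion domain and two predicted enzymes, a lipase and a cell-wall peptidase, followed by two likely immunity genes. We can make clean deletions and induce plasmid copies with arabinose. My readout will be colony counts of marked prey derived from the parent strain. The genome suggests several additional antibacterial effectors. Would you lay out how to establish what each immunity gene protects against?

Use your parent-derived prey first, but be ready to change species if either enzyme leaves them unharmed. An Aeromonas effector has a secreted, active domain that spares kin lacking its immunity gene, and something similar is reported in Vibrio. Whether your Acinetobacter behaves this way needs checking.

Delete the effector and both immunity genes from the prey, then supply empty vector, each gene singly, or the two together. In attackers without the chromosomal effector, express the whole protein or a version with just one enzyme, always retaining the secretion domain. Add empty-vector and secretion-deficient attacker controls. Conditions that work in Aeromonas are a 4:1 excess of attackers, LB agar with 0.05% arabinose, and four hours at 30 °C. Check that they give killing with your full effector. Protection from a truncation by only one gene identifies its partner, and two such assignments finish the job.

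Should an enzyme fail to kill, establish that its truncation is secreted. Then produce the enzyme directly in another species, such as E. coli, alongside a secretion-domain-only control. Give the peptidase a periplasmic signal. E. coli is not guaranteed to be sensitive, so a negative result calls for an expression check and leaves activity undecided. A positive result shows that the enzyme works, but you still have to test delivery.

For that, you need an attacker whose other effectors cannot obscure the answer. Don't trust the genome list to be complete: compare the proteins secreted by the wild type and a secretion mutant. Remove the other antibacterial effectors while keeping immunity and structural genes. Verify that the resulting strain spares the new prey and kills it once your full effector is restored.

Now repeat the mapping with the new species, that attacker and higher induction in one experiment; 0.1% arabinose works in Aeromonas. Prey vulnerable to both enzymes should require both genes against the intact effector. Treat kin identically before claiming a species difference, and assign the remaining pair wherever you obtain killing with specific rescue.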